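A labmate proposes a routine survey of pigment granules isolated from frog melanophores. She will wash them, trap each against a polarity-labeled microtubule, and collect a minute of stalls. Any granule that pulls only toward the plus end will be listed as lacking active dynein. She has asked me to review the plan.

Most people would first collect more stalls, but that only lengthens one placement. Lipid-coated beads with rat brain or Dictyostelium motors usually pull one way per placement, yet many reverse after release and return. This is untested for native one-way cargoes, so one placement leaves her granules unresolved.

She should lift each clear of microtubule and coverslip, switch the trap off briefly, recapture it, and record on the same microtubule seconds later. I recommend comparing a few dozen with granules left in place equally long, and adopting retests throughout if, as with beads, they add reversals.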